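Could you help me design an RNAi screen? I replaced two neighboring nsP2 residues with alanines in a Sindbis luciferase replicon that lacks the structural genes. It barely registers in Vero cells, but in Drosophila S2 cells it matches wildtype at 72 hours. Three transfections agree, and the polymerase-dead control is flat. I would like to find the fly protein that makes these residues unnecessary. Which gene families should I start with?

Luciferase reports whichever genome replicates, including rare revertants made by the error-prone polymerase. These can take over within two or three days without leaving their cells, so your screen could be chasing a rescue that never happened. Neither agreeing repeats nor the dead control excludes this. How often it happens is unknown, so test your cells first.

1. Save input transcript, and collect RNA with luciferase readings at 4, 12, 24, 48 and 72 hours.
2. Digest template DNA, run RT-PCR across both codons with a no-RT control, and sequence the input and all samples with signal.
3. At each changed base, divide wildtype peak height by total peak height. Fractions below 10 to 20 percent may be invisible.
4. Confirm that replicon RNA clearly exceeds the dead control. Otherwise, sequence later samples or the negative strand.

A rising wildtype fraction means the residues matter in fly cells too. Postpone the screen and repeat from a fresh, verified clone to check for contamination. Screen only if the entire replicon sequence is stable, early kinetics match wildtype, and weaker overall amplification in Vero cells cannot explain the contrast.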